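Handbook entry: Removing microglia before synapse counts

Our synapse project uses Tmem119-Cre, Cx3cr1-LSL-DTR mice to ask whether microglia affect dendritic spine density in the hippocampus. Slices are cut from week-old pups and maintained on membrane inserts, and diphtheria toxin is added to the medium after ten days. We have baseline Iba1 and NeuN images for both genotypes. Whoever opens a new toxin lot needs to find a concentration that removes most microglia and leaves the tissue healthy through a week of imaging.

1. Raise the concentration across sister slices until microglia disappear, starting from vehicle and bracketing the last lot's working concentration in roughly threefold steps. Ordinary escalation is appropriate here. It misleads when this cross receives toxin systemically, because lung interstitial macrophages express both driver genes and die at roughly a tenth of the dose that reduces microglia. That situation calls for a body-wide expression screen, low doses and early lung harvests. Our slices meet the toxin only after leaving the animal, so no peripheral organ is exposed.

2. Spread each pup's slices across the concentrations, with a separate well for each treatment. This keeps differences between animals from looking like effects of dose.

3. Treat slices from littermates lacking the receptor with the same series. Damage in these wells reveals effects of the preparation that do not depend on the engineered receptor.

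4. Keep medium volume, exposure time and feeding schedule constant, since each can change how much toxin the tissue receives.

5. Fix slices at the times when imaging would begin and end. Surviving microglia can repopulate the tissue, so depletion needs confirming at both points.

6. Count Iba1-positive cell bodies per tissue volume through the full depth, with treatment labels hidden. Surface images can miss survivors, and staining intensity changes with activation. Average within each pup and treatment, because slices from one animal are not independent.

7. Examine NeuN staining and the neuronal layers, and check astrocytes with GFAP. General injury or a reaction to dying microglia could alter spines too.

8. Adopt the lowest concentration that keeps most microglia absent for the week while preserving neurons and leaving receptor-negative slices healthy. Record it with the lot number, because potency varies, and proceed to the spine experiment.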